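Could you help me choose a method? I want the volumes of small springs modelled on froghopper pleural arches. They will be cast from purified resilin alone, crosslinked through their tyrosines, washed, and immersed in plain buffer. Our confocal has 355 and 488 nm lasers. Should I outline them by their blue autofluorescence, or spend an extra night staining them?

Identifying a material by its natural glow is risky when something beside it shines in the same band, because both get counted. Real adult froghopper arches have that problem. Their chitinous cuticle fluoresces blue at 405 nm, so the resilin needs Acridine Orange, read at 488 nm excitation and 520–580 nm emission, while the blue channel maps cuticle.

Your castings, however, contain only resilin, and there is no cuticle to miscount. Use autofluorescence. Excite the tyrosine crosslinks at 355 nm, collect the blue emission, and threshold each spring against the dark buffer. Then multiply its voxel count by the calibrated voxel volume.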